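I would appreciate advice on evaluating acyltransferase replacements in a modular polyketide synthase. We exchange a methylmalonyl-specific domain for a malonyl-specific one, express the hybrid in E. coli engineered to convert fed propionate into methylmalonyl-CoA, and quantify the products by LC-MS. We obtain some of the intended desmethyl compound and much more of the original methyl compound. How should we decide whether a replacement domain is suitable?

Your two products arise from two extender units competing for one module. Malonyl-CoA gives the desmethyl compound, and methylmalonyl-CoA gives the methyl compound. As a working model, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the selectivity of the whole module.

Propionate enlarges the methylmalonyl-CoA pool. Meanwhile, malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. Even a good domain can therefore yield a large excess of methyl product, and one feeding condition cannot separate preference from supply. The essential move is to raise malonyl-CoA before deciding.

1. Equip the host with Rhizobium trifolii matC for malonate uptake and matB for its activation, since malonate alone achieves little. Integration at a neutral site under lacUV5 saves a plasmid. The alternative importers MadLM and MdcF can be toxic when induced.
2. Grow cells in rich defined medium to OD600 0.6, then cool them to 18 °C. Add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate, and incubate for six days. Propionate remains necessary for the other modules.
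3. Run hosts with and without matBC, each with and without malonate.
4. Choose a dose by varying malonate at constant propionate. Follow titre and growth, because high doses slow the cells.
5. Report both absolute titres and their molar ratio for every host and feed. Confirm that desmethyl titre itself increases and that this requires matBC and malonate.
6. Assess suitability in the supplemented cultures. List any domain tested with propionate alone as undetermined.
7. If the ratio barely responds, check that malonyl-CoA increased. Use LC-MS or a parallel culture expressing RppA, whose product flaviolin absorbs at 340 and 520 nm.

The ratio can move over a hundredfold, although titres may reach only around a milligram per litre. Evidence across domains is thin, so test each one. Folding and gatekeeping can still matter, and hosts already rich in malonyl-CoA will benefit less.

Leave native malonyl-CoA synthesis intact. Deleting bioH and withholding biotin is unnecessary and would also disable your propionyl-CoA carboxylase.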